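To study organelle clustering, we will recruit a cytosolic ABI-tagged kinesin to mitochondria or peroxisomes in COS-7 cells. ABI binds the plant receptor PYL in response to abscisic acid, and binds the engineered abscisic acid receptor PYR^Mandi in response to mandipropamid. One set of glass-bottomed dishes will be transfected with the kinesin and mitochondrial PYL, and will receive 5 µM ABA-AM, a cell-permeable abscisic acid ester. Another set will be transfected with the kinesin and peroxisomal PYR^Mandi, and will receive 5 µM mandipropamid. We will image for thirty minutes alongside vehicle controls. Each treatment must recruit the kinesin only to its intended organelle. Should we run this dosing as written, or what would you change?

Chemically induced recruitment was devised for cells containing one anchored receptor and one soluble partner. Its spatial specificity rests on the receptor being confined to the target, the partners remaining apart without ligand, and the ligand finding no competing anchor. Each condition can be checked against these dishes.

The apparent difficulty is that both receptors bind the same ABI partner, and PYR^Mandi derives from an abscisic acid receptor. If both were expressed in one cell, any response to the wrong ligand could send kinesin to the wrong organelle, and selectivity at 5 µM would need establishing. Here, however, the receptors are in separate dishes. Cells receiving ABA-AM contain no peroxisomal receptor, and cells receiving mandipropamid contain no mitochondrial receptor. COS-7 cells have no native counterparts of these plant proteins. Cross-reactivity therefore has no second anchor on which to act, and lowering either dose would gain no organelle specificity.

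Delivery is also reasonable. The ester carries abscisic acid across the membrane and is cleaved by cellular esterases, while mandipropamid enters readily and acts on its receptor at submicromolar concentrations. Both doses should give recruitment within minutes, leaving time for transport during a thirty-minute recording. Excess ligand should not split the partners into separate complexes, because ABI recognises the ligand-bound receptor rather than binding free ligand independently. Substantial toxicity is unlikely over so short an exposure.

Ligand-independent association could cause some clustering in highly expressing cells, but the vehicle controls already expose that, along with solvent and illumination effects. Receptor localisation depends on the targeting sequences, and nothing stated suggests a fault in them or one that different dosing would correct.

Run the dosing as written: 5 µM ABA-AM for the mitochondrial PYL dishes and 5 µM mandipropamid for the peroxisomal PYR^Mandi dishes, imaged for thirty minutes alongside the vehicle controls. Confidence in organelle-specific recruitment is high, because each cell contains only the intended receptor.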